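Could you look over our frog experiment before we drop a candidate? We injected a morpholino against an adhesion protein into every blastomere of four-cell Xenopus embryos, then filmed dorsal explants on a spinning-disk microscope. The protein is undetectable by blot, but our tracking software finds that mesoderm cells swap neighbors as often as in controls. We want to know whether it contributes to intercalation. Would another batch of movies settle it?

The usual approach is to deplete everywhere and compare average rates, but that can miss a protein acting through differences between neighbors. Junctions compete, and weakening them all may preserve their balance. More movies would repeat the same blind spot.

Make mosaic embryos instead.

1. Inject the same morpholino with a lineage tracer into one dorsal blastomere at about the 32-cell stage. Prepare control-morpholino mosaics too.
2. Identify quartets before they exchange, and record which cells carry tracer, including all surrounding cells.
3. Classify quartets by whether depleted cells are losing contact, gaining contact or surrounding the group, and whether one or both of each pair are depleted. This matters most, because pooling can bury a sensitive position.
4. After controls finish exchanging, score quartets as unchanged, stalled at a four-way vertex, completed or abnormally sorted.
5. Compare each class's defective fraction with unlabeled groups in the same explant, control mosaics and your uniform knockdown.

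Failures concentrated in mixed groups would suggest sensitivity to unequal adhesion, although they would not show that natural differences drive intercalation.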